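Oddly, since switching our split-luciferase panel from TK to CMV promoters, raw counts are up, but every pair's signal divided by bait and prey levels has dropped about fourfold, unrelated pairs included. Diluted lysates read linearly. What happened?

Most likely the binding is unchanged, and your denominator has grown faster than your signal. Dividing by bait times prey assumes that light rises with that product, which holds only while a small fraction of each protein is paired. At CMV levels, pairing can approach saturation, helped by the fragments' own affinity, and signal then follows the limiting partner. If both proteins rise fourfold, signal rises fourfold and the product sixteenfold, giving your fourfold drop. Unrelated pairs fall too if their background rises more slowly than the product, as when it tracks one partner or has a fixed component.

The next candidate is the abundance measurement. A changed exposure, dilution or reference standard would rescale every score equally, so suspect this if the drop is nearly identical across pairs. CMV can also produce aggregated or cleaved protein that is counted but cannot complement. Run TK and CMV samples together against one standard, and quantify only soluble, full-length protein. Your linear dilutions argue against detector saturation or substrate depletion in the lysates.

To separate these, take two known pairs and two unrelated ones through five threefold dilutions of the CMV plasmids, holding total DNA constant with carrier, and include the TK versions on the same plate. Diluting lysate cannot substitute, because complexes formed in cells may persist. If scores climb back to TK values as expression falls, expression level is responsible, and a blot of supernatant and pellet will show whether aggregation contributes. If the promoters already agree at full dose when measured together, the shift was calibration between runs.

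For the panel, I'd return to TK, or use the lowest CMV dose that reads comfortably above background, probably 10 to 100 times less DNA. Keep stronger expression for constructs you otherwise can't detect. Report each pair as fold over unrelated controls at similar expression, since division may overcorrect even with TK, and don't pool scores across promoters. If expression varies too widely to match controls, plot log signal against log(bait × prey) for a few dozen unrelated pairs spanning that range in the same run and, if they follow a line, score each pair by its distance above it. Your existing CMV data may well be usable either way, provided known positives still separate cleanly from negatives.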